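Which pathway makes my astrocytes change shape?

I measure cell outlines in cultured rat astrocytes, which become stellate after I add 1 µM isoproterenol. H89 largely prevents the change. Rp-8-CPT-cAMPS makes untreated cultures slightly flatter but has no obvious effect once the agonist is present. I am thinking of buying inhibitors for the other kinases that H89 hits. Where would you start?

Best answer: I would start by diluting the isoproterenol. It raises cAMP, the very molecule your Rp compound competes against, so an antagonist that controls basal PKA may be swamped after stimulation. H89 binds at the ATP site and is spared that competition.

Keep the Rp concentration fixed and try 250 to 300 nM agonist. Continue downward if that still saturates the response, stopping while vehicle cultures still change clearly. Express each result relative to unstimulated cultures with the same pretreatment.

If inhibition appears, confirm that PKA activation precedes stellation and that an independent inhibitor, such as expressed PKI, agrees. Report the strong and weak doses together. Measure cAMP as well, particularly if you try other ligands. Even CXCL12, which acts through Gi, rapidly boosts it in CEM T cells, partly by way of calcium.

The three- to fourfold guideline comes from limited T cell work and may not transfer exactly. A PKA biosensor will show whether your antagonist holds. Buy the other inhibitors if it does and the astrocytes become stellate anyway.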